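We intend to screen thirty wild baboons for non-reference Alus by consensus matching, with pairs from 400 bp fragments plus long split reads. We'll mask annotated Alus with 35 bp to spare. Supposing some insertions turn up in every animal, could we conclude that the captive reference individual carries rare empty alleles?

A signal common to all samples may come from the procedure they share. If a filter overlooks a permanent feature that resembles the target, the same mistake can recur in everyone.

In humans, two such features are 7SL RNA copies, related to Alu but annotated separately, and reference Alus reached by ordinary pairs from beyond a small pad. Baboons have both, so I suspect you could mistake recurring artifacts for a peculiarity of the reference animal.

First discard candidates within 200 bp of 7SLRNA annotations, regardless of support. Then discard pair-only calls within one measured fragment length of reference Alus, keeping those with long, uniquely anchored split reads. Check these human-derived widths by plotting call density against distance to each annotation. Finally, run PCR across the surviving shared sites, where a real insertion should give a product about 300 bp longer than the reference predicts.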